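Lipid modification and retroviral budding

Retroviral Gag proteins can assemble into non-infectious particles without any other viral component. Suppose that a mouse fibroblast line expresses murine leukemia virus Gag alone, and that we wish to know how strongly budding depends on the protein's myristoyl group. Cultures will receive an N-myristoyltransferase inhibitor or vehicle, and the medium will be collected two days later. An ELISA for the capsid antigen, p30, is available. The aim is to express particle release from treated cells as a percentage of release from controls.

A capsid ELISA counts antigen whether it is inside a particle or free in solution, so it can misreport budding. In macrophage-like THP-1 cells expressing protease-deficient HIV-1 Gag–GFP, the inhibitor PCLX-001 roughly triples supernatant p24 while particle release becomes undetectable. The surplus is probably unassembled Gag, released by living cells or leaked from damaged ones. These opposite readings are established for that drug in that line. For mouse fibroblasts, assume neither that antigen will rise nor that ELISA will be reliable, and compare it with a measurement of pelleted Gag.

1. Collect equal volumes of medium from matched treated and vehicle cultures, with extra for a recovery control. Keep the cells to blot for Gag expression.
2. Clear the medium at 3,000 g for 10 minutes.
3. Split each cleared sample and run the ELISA on one part.
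4. Layer the other part over 20% sucrose and spin at 35,000 rpm in an SW 55 Ti ultracentrifuge rotor for 1 hour at 4°C. This is the essential step, since particles cross the cushion and soluble protein stays above it.
5. In parallel, process a treated sample spiked with 4 ml of vehicle supernatant.
6. Resuspend each pellet in 100 µl and blot 30 µl for Gag, keeping the bands in the linear range.
7. Inspect the vehicle and spiked lanes. If either is empty, fix recovery or detection and repeat. If only the treated lane is empty, record its release as below detection.
8. Divide the treated value by the vehicle value for each readout.

Matching ratios show that ELISA tracks pelleted Gag for this treatment, dose and time, and it may be used under those conditions. Different ratios, even in the same direction, reveal a mismatch without explaining it. In that event, calculate percentage release from the pelleted Gag.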